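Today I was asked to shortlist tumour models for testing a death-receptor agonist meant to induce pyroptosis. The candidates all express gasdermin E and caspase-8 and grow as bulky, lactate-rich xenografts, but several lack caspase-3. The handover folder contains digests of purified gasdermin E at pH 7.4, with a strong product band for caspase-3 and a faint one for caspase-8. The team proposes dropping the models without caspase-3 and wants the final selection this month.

The tumours are lactate-rich, yet every digest was run at pH 7.4. If their cells acidify, we could discard models that would respond. Caspase-8 processes gasdermin E markedly better at 6.5 and appears to do without caspase-3 in acidified cells. There are no rate constants or established mechanism behind that, so I need my own check before choosing.

First I will prepare 25 mM each of MES and HEPES with 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. I will bring portions to pH 7.4, 7.0 and 6.5 at 37 °C and recheck after adding the protein storage buffers. Each condition needs 2 µM gasdermin E with and without 100 nM caspase-8, with aliquots taken at 0, 30 and 120 minutes.

Two extra tubes at 6.5, one with caspase inhibitor and one with D270A substrate, should show no product. Running caspase-8 on Bid and caspase-3 on gasdermin E at both extremes brings me to twelve reactions.

From one gel I will read the cleaved fraction f and estimate kcat/Km as −ln(1 − f)/(E × t), using active enzyme concentration E and time t, provided substrate is well below Km. Uniformly weak cutting would send me to more enzyme or dimer-stabilizing salts.

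Next I need intracellular pH in the treated models, so that I can match the assay to it. Both caspases cut at Asp270, so I must deplete them individually. In culture, I will pair the agonist with about 20 mM lactic acid, or oppose acidification with about 5 mM ammonium chloride. Hydrochloric acid should reproduce the lactic acid effect, and sodium lactate should not. Only the purified digest separates better cleavage from greater upstream activation.

I will keep models lacking caspase-3 if they acidify and show caspase-8-dependent cleavage, without assuming an equally strong response. For those that stay neutral, the team's exclusion is reasonable.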